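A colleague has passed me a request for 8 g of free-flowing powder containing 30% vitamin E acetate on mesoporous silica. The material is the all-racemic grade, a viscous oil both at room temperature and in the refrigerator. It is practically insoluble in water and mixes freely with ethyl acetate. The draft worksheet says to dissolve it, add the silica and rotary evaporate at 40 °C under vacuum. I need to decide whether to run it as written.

A cool solution of a crystalline drug saturates earlier during evaporation than a hot one does. That is probably why fenofibrate loaded at 40 °C under vacuum can end up partly crystalline and slow to release, with some drug coming out before the silica adsorbs it. For a heat-stable solid like that, I would boil the solvent off at atmospheric pressure and keep vacuum for the final drying.

My material, though, is an oil even in the refrigerator, and it mixes freely with the solvent. It will stay liquid as the mixture concentrates, and it can keep soaking into the pores after the solvent has gone. There is no crystallization for extra heat to prevent.

I'll therefore run the worksheet as written. I'll dissolve 2.4 g of the oil in 100 mL of ethyl acetate, add 5.6 g of silica and evaporate at 40 °C under vacuum. After drying, I'll check residual solvent, assay the content and confirm that the powder flows freely.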